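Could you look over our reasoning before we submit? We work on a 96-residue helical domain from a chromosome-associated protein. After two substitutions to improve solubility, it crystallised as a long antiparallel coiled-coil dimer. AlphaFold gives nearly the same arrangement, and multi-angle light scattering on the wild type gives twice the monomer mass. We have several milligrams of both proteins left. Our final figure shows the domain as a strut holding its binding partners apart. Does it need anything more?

Yes, it needs a measured length and thickness. Two chains doubled back into a four-helix bundle weigh exactly what your strut weighs. Rival helix packings are also close in energy, so the crystal and AlphaFold can make the same wrong choice.

First measure both proteins' masses over a tenfold concentration range, since your substitutions could alter assembly. Then collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data where the wild-type dimer dominates.

Read the length from the maximum dimension of the distance distribution, P(r). At 1.5 Å per residue, your strut should span about 145 Å. For thickness, fit ln[qI(q)] = constant − q²Rc²/2, where I is intensity and q the scattering vector, keeping qRc below about 1.3. The cross-sectional radius Rc is roughly 8–9 Å for two helices and 10–14 Å for four.

If the particle is thick and about half as long as expected, build a paired-hairpin model. Fit both complete models to the whole curve, comparing χ² and residuals. This warning rests on one protein, so your strut may well survive the test.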